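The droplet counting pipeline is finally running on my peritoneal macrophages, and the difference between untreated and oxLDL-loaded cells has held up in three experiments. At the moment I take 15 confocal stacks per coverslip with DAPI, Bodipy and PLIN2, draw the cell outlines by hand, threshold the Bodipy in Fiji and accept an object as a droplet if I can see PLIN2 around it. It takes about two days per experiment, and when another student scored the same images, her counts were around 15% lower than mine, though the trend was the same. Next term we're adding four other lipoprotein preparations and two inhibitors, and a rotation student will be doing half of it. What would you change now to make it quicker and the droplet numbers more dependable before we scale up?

I'd automate the cell outlines, turn your visual PLIN2 call into a fixed numerical rule and check it against a lysosomal marker. The outlines probably take most of the time, and judging thresholds and faint rings probably explains the 15% gap.

Keep the PLIN2 criterion, but add LAMP2 in a pilot of every treatment, because oxLDL also leaves lipid in lysosomes, and your new treatments may shift that balance. PLIN2 can appear to ring lysosomal lipid in RAW cells given cholesteryl hemisuccinate-enriched LDL, though this is unsettled and may not hold for your cells. In single slices, look for LAMP2 peaks flanking the Bodipy core, using a cutoff that leaves droplets in an acetylated LDL control negative. If double-ringed objects are common, keep LAMP2 in the panel and report them separately from droplets.

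Try Cellpose on your existing images, using DAPI and the cytoplasmic background. If it struggles, add phalloidin if you have a spare channel. Then use a Fiji macro or CellProfiler to subtract background, threshold the Bodipy, split touching objects and measure PLIN2 in a shell about 0.2 to 0.3 µm wide around each one. Set the cutoff relative to nearby cytoplasm, using clear examples of coated and uncoated objects. Work in 3D or in one consistently chosen plane, since projections merge droplets and create false overlaps. If simple thresholds fail in crowded cells, train an ilastik classifier.

To validate it, have both of you score the same 30 to 50 cells blind, spanning low to heavy loading, and resolve your disagreements. Tune on half and test on the rest. Once the software agrees with that consensus about as well as you agree with each other, freeze the settings and rerun your three experiments. Make coated droplet area or volume per cell the main readout, as it is less sensitive to splitting errors, and retain counts and PLIN2-negative lipid as secondary measures.

You can probably image less, too. Subsample your existing data to five, eight and ten stacks and see where the estimate settles. A glass-bottom multiwell plate with saved positions will save more time.

Put untreated and reference oxLDL wells in every run, reserve one oxLDL lot, and treat each independent cell preparation as the replicate. Split the work with the rotation student by whole experiments, so operator never tracks treatment, and have the macro save outline overlays for a quick blinded check.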